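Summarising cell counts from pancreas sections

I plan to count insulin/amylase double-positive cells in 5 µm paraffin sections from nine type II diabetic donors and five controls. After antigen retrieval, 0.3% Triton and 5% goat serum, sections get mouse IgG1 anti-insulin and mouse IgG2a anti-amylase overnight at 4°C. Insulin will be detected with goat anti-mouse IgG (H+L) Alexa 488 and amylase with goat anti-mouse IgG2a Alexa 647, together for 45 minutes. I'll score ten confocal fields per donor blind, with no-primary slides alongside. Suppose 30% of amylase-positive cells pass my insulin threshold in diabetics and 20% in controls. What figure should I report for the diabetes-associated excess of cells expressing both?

Your 488 channel reports wherever the anti-mouse IgG (H+L) secondary binds, and that includes both primaries. It recognises light chains and shared heavy-chain determinants, so it will label the IgG2a anti-amylase as well as the IgG1 anti-insulin. The IgG2a-specific secondary may compete for some sites, but it won't block them all.

Picture a pancreas with no cells expressing both proteins. Its acinar cells, packed with amylase, would still carry both 647 and 488, and the brighter ones would cross your insulin threshold. That could easily account for all of your 20% and 30%. Genuine double-positive cells should be rare, so a fifth of control acinar cells is itself a warning. Your no-primary slides would reveal autofluorescence, but would miss this because the artefact needs the amylase antibody.

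Could subtracting the controls cancel it? Only if the false signal were equal between groups. It depends on amylase content, fixation and tissue preservation, all of which can differ in diabetic donors, and a modest intensity shift could move ten percent of cells across a threshold.

You shouldn't report any excess from this staining, including the apparent 10 percentage points. Replace the H+L reagent with a cross-adsorbed goat anti-mouse IgG1 Alexa 488. Run each primary alone with both secondaries, confirm that amylase-only sections have no 488 above background, and use those to set the threshold. Then restain and compare per-donor percentages. I expect most double positives to disappear, and only the new counts can show whether a diabetes-associated excess remains.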